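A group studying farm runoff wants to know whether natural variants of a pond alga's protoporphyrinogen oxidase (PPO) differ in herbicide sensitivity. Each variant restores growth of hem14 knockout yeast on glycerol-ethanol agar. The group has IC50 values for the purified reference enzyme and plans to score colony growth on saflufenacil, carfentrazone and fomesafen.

Growth reflects PPO activity, which depends on the inhibitor concentration inside the cell. That concentration depends on both dose and entry, so plates poured near the IC50 may inhibit nothing. Expect to need hundreds of times more.

Weak acids probably enter uncharged. Their ratio of charged to uncharged molecules is 10^(pH − pKa), making the uncharged fraction 1/(1 + 10^(pH − pKa)). For saflufenacil, with pKa 4.4, this gives 96% at pH 3 and 2.5% at pH 6. Carfentrazone, however, weakens at pH 3, which the equation cannot explain. It follows that each compound needs its own experimentally chosen pH.

Plate the reference strain at pH 3 and pH 6 in twofold dose steps. Likely conditions are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, although these derive from one plant enzyme and may not transfer. Compare variants where the reference barely grows, against controls matched for pH and solvent.

Fomesafen may spare the reference at either pH. Growth then implies nothing about resistance, so compare purified enzymes.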